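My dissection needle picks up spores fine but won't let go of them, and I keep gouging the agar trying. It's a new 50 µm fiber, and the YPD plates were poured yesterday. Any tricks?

My first bet is that the plates are too fresh. Spores move on and off the needle in a tiny film of water, and on wet, soft agar they tend to follow the needle while the surface tears easily. The other good suspect is the new fiber, whose tip may be chipped or tilted. Borrow an older plate that is working for someone else, and if the spores still stick, look to the needle.

1. Dry your plates for two or three days on the bench with the lids on, or for 20 to 30 minutes open in a sterile hood. Stop before the surface wrinkles, since overdried plates also make transfer difficult.

2. Bring the needle in only until you see the dark meniscus ring. Slide the stage slightly to wipe the spore off, then withdraw. Pressing harder just buries it.

3. If the spore clings, lightly tap the bench or the manipulator while the tip is touching the agar. The vibration usually frees it, and is also the easiest way to split a tetrad.

4. Inspect the tip. A light touch should leave an even, round footprint. A crescent means that one edge is digging in while the spore sits clear of the agar, so adjust the holder until the face lands flat.

5. Clean the fiber by dipping it in water and then 70% ethanol, letting it dry, and touching it to clean agar a few times. Digestion debris makes glass sticky, so if you see many lysed cells, shorten the digest and dilute it gently before spreading.

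If it still won't release on a good plate, replace or recleave the fiber, because a lip or chip can trap spores however careful you are. For the next batch, pour about 25 mL of YPD with 2% agar per plate on a level bench. A sloping surface runs into the needle as you move the stage, which causes a lot of gouging.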